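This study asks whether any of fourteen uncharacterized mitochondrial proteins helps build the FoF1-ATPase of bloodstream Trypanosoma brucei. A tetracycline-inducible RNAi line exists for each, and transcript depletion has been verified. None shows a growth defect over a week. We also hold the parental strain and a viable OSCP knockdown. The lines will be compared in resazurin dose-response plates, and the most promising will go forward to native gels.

The primary endpoint is the carboxyatractyloside EC50 of uninduced cells divided by that of cells induced for about four days. This drug restricts the enzyme's ATP supply through the ADP/ATP carrier. Strong subunit depletion can give a ratio of ten or more, whereas oligomycin, the obvious probe, gives roughly two, leaving milder defects within noise. Ten threefold-spaced doses will extend into the millimolar range, and variation in parental log ratios will set the cutoff. Evidence is sparse and comes from structural subunits, so OSCP will be piloted with both drugs first. Hits will also be blotted for the carrier.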